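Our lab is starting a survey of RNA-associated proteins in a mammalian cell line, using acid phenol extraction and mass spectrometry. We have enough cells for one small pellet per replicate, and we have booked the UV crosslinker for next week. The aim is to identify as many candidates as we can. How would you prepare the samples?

With pellets that small, crosslink with formaldehyde. It yields far more protein than 254 nm UV, which seems to attach only a minority of bound molecules. Use 0.1% in PBS for 10 minutes at room temperature, and quench for 5 minutes in 125 mM glycine. Then purify the interphase, digest with RNase, re-extract, and collect the organic phase. Purity at this dose has only been checked narrowly, so confirm that hnRNP C recovery needs RNase and that actin and histone H3 are absent. Keep UV for establishing which candidates touch RNA directly.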